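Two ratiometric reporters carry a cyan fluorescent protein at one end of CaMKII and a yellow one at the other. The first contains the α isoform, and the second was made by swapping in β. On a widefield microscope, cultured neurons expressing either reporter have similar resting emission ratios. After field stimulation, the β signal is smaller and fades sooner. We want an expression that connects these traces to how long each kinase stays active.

Sustained activity requires phosphorylation between neighbouring subunits. If a fraction f of responding subunits is assembled, and a fraction q of those becomes phosphorylated, then approximately

S(t) = A[fq exp(−t/τslow) + (1 − fq) exp(−t/τfast)].

Only the product fq appears, so even normalized traces confound assembly with isoform chemistry. Tags that α tolerates can disrupt β, as lysate evidence suggests for Green Camuiβ. Therefore, check each reporter by fluorescence-detection size-exclusion chromatography against its singly tagged isoform. If extra late peaks appear, redesign, resize and reimage before interpreting amplitude or decay.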